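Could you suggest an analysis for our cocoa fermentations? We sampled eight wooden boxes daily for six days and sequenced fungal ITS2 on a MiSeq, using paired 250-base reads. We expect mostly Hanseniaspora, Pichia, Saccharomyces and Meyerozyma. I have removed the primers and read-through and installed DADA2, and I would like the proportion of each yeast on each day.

Add one step before filtering: run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on everything, keeping pairs where both mates survive. Some fungi, Meyerozyma among them, can yield reads whose quality crashes partway through. DADA2 then rejects them or cannot merge them, so even your leading yeast could disappear. Clipping each bad tail rescues pairs that simply raising maxEE would leave unmergeable.

Continue with truncLen=0, learning errors from the clipped reads. Evidence across yeasts is limited, so compare genus counts against an unclipped run, and ease the trimming if long amplicons such as Saccharomyces drop out.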